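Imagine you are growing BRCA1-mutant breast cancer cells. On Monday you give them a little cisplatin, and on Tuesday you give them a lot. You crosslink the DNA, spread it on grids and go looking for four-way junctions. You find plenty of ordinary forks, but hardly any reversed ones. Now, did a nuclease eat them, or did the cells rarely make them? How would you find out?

Many of you will say, add mirin and see if they return. But MRE11 also works on the gaps left by repriming. Mirin makes those gaps less detectable, and it may steer forks into reversal. That steering is still a hypothesis, but you could be creating the very structures you think you saved.

So ask two separate questions. Is nascent DNA being lost? Give twenty minutes of IdU, then sixty of CldU with cisplatin, and measure IdU on two-color fibers. Tuesday's dose alone should trim about thirty percent, and mirin should prevent that. Then see whether Monday's dose abolishes the trimming.

Next, does reversal fall where reversed forks are safe? Put BRCA1 back, leave mirin out, and compare both schedules by microscopy. Repeat it enough to see a small drop. Count internal gaps too, ignoring those at the junction.

If protected cells reverse less, gaps rise and mutant tracts stay long, you have evidence of reduced formation, although short resection could escape you. Knocking down PRIMPOL should then revive degradation. If instead tracts shorten, and mirin rescues both length and reversal, degradation is your answer.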